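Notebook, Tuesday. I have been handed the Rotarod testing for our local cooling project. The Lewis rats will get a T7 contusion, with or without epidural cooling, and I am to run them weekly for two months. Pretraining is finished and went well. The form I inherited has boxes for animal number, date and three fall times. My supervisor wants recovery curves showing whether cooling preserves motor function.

Ordinarily I would enter 0 s for any rat that doesn't stay on, but that gives one that can't and one that won't the same score. Good pretraining won't protect me, and perhaps a third or more could stop trying. If half refuse regardless of ability, I lose half the difference between curves and gain scatter. Deleting every zero would flatter recovery.

So my form needs a box for effort, filled in before the time, while I am blind to group. These rats will have working forelimbs, so I'll require a forepaw grasp and a struggle to hang on. I'm fixing the rules today. Effort followed by immediate collapse is zero. Jumping or simply letting go means a rest, checks for pain and cage-lid grip, and at most two more placements. Still no effort means refusal and an empty time box.

I'll average attempts only, count weekly refusals in each arm, and draw a second set of curves with refusals zeroed, since sicker rats might refuse more. My definition is untested, so a blinded colleague should score the footage too.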